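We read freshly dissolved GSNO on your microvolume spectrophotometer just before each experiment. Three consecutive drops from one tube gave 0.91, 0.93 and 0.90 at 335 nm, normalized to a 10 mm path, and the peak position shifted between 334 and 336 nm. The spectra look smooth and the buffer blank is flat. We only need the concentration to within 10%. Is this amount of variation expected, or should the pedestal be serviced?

That variation is normal, and nothing here suggests the pedestal needs servicing. Your readings average 0.913 and all fall within 2% of that, comfortably inside the 10% you need. If the instrument measures over a 1 mm path, the actual absorbance is only about 0.09, so the whole spread amounts to 0.003 absorbance units.

The peak shift is also expected. GSNO has a broad band with a nearly flat top, so a little noise moves the reported maximum by a nanometre or two. Keep reading at a fixed 335 nm.

Using an extinction coefficient of about 920 per M per cm, your solution is 0.99 mM, before allowing for any dilution you made for the reading. Use the mean and go ahead with the experiment. A 2 µL drop read promptly, with both surfaces wiped between drops, is all the technique you need. Keep the tube dark and on ice meanwhile, and read it again if it stands for several hours.

If automatic baseline correction is on, make sure it isn't set to 340 nm, which sits on your peak. Around 750 nm is suitable, although your readings suggest this is already fine. I'd only think about reconditioning the pedestal if drops began spreading flat, the liquid column kept breaking, or replicates regularly differed by more than about 5%.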